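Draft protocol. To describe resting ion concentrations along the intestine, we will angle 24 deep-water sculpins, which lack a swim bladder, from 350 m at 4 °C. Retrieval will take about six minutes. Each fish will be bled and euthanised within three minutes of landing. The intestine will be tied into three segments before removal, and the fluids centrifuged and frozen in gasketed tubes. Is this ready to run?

Comments. Fluid shifting between segments during dissection is the obvious risk, and your ligatures deal with it. However, all the safeguards begin at landing, after the specimen has been pulled at speed through its environment. A cavity that opens to the outside can take in its surroundings during collection, and careful handling afterwards simply preserves the mixture.

For a fish raised at about 1 m/s, this probably means seawater forced into the gut, and lacking a swim bladder is no protection. Anterior Na⁺, Cl⁻ and osmolality rise, while Mg²⁺ is diluted. Your three segments would then suggest that salt is steadily absorbed along the resting intestine, when the slope may be only minutes old. Resting values should come from fish that have recovered, so confirm that this species survives the ascent and revise as follows.

1. Move sixteen fish immediately into aerated seawater at 4 °C, and sample eight on deck to show the state after capture.
2. Hold the live fish quietly at that temperature. Spread sampling from about day nine to week seven, because the minimum recovery time is unknown.
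3. Stop feeding and handling at least four days before sampling. Dissect both groups as drafted, and record gut contents.
4. Compare each fish's anterior fluid with its plasma. Suspect intrusion if it is about 100 mOsm/kg higher, with high Na⁺ and low Mg²⁺.
5. Report the plateau in recovered fish as your resting estimate.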